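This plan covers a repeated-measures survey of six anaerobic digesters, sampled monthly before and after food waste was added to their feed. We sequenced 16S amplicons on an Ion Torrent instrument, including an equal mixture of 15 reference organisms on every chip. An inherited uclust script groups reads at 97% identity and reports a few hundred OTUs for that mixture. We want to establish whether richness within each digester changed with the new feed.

Processing will begin with removal of non-16S reads, followed by clustering, chimera checking and removal of OTUs seen only once or twice. The initial abundance floor will be 0.005% of the summed reads. That convention comes from Illumina work, so we will check its suitability here by counting retained OTUs in every library at several higher and lower floors, with dates concealed. Loss of credible organisms that bloom in only a few samples will justify lowering it.

An excess in the reference mixture will not by itself justify raising it. On any instrument, 15 equally abundant organisms withstand filtering that would strip a digester of its rare residents.

A persistent several-fold excess will instead trigger a change of software. We will confirm the expected members, examine extras for segments from different parents, and look for digester sequences that suggest contamination. All chips will then be reprocessed with a denoiser configured for Ion Torrent errors, because uclust itself can generate many false OTUs.

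Finally, we will rarefy to a common depth and report relative changes within digesters, stating whether they hold at each floor.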